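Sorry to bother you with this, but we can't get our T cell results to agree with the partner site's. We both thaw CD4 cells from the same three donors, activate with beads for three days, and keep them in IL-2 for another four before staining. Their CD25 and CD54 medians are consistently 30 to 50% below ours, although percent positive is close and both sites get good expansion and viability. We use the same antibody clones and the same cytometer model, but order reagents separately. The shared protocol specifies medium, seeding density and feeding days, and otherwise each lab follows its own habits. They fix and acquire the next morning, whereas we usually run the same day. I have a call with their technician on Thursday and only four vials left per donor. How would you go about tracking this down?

I'd test the overnight fixation first. Lower medians on both markers with similar percent positive suggests a measurement difference, and fixation is the one you already know about. Before Thursday, stain any spare activated cells and split them, running half fresh and half the next morning after their exact fixation procedure. If that reproduces the gap, adopt one procedure, such as 15 minutes in 1 to 2% formaldehyde, then washing and storing cold and dark.

Next come the instruments and antibodies. Identical cytometer models need not give identical medians, so run the same lot of calibration beads at both sites and match target values. Compare fluorochromes, antibody concentrations and cells per stain, and swap raw files to check gating.

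Culture habits come third. On the call, have their technician describe a run step by step, including bead ratio and removal, IL-2 source and units, serum lot, vessel, any shaking, and time from last feed to staining. These can change real expression despite good growth. If they shake or rock their cultures and you don't, move that up the list, since days of gentle agitation can lower both CD25 and CD54 on activated CD4 cells even in IL-2. It doesn't hold in every system, so split one batch of blasts into identical shaken and stationary plates and compare medians at two and four days.

If the gap remains unexplained, thaw one vial of one donor per site, then exchange fixed cells, both stained and unstained, shipping them cold and reading them on the same day. A difference that follows the culture site is biological, while one that follows the staining site or instrument is technical. Freeze spare blasts as a shared reference, and save the remaining vials to confirm the fix.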